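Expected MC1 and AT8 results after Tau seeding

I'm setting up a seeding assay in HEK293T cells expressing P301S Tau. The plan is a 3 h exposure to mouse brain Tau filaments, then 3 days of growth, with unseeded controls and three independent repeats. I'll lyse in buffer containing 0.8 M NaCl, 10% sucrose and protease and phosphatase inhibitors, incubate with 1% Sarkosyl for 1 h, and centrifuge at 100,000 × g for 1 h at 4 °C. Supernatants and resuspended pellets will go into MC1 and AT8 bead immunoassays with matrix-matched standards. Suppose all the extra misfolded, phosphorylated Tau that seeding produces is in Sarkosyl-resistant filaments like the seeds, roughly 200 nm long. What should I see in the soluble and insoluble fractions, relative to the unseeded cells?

Let's follow the filaments through the spin, since any left floating would be counted as soluble. With one Tau molecule every 0.47 nm along a protofilament, a 200 nm filament weighs roughly 20 to 40 MDa and sediments at very roughly 100 to 250 S in water. Cold sucrose and salt slow that about threefold, so we get around 1.5 to 3 cm of travel in an hour at 100,000 × g. That clears a small lysate with a sedimentation path of about a centimetre. We would expect substantial carryover with a tall liquid column or much smaller aggregates, but your supposition excludes the latter, and we can keep the column short.

Next we need the antibodies to see what we pellet. Sarkosyl-resistant filaments retain their MC1 and AT8 epitopes, and phosphatase inhibitors protect the latter. Clumping could reduce the measured increase, but is unlikely to erase it against an almost empty control pellet. We should disperse pellets thoroughly without denaturing them, because MC1 depends on conformation.

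So we expect both MC1 and AT8 to rise clearly in the insoluble fraction, with essentially no increase in the soluble fraction relative to unseeded cells. The soluble readings need not be zero, since overexpressed Tau can carry some baseline signal, and they could dip if aggregation consumes enough of that pool. If a soluble increase does appear, we should respin that supernatant before interpreting it as a separate soluble species.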